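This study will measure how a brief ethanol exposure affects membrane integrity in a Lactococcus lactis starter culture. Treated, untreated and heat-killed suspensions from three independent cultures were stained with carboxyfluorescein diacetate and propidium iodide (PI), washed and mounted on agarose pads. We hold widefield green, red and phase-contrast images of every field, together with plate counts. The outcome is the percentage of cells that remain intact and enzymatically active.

The first decision is whether green cells can be counted at face value. That is doubtful when the green dye is SYTO 9, which also binds the cell perimeter and is not displaced there by PI. Damaged cells that have apparently lost their nucleic acids then persist as green rings and look live in widefield images. Unless extracellular PI staining is substantial, such images give only maximum survival and minimum damage, and the green cells need higher resolution. Evidence for that pattern is mixed, so anyone using SYTO 9 should check their own samples.

Our green stain is carboxyfluorescein diacetate. It becomes fluorescent when esterases cleave it, and the product accumulates inside cells whose membranes retain it. An emptied cell loses this signal. With no SYTO 9 present, the cause of the rings is absent, and ordinary widefield scoring will proceed as follows.

1. We will outline cells in phase contrast, so that each enters the total whether or not it fluoresces. Cells in chains will be counted individually.
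2. We will subtract background and set a threshold for each channel from the untreated and heat-killed controls. The same thresholds will apply to all samples.
3. We will score green, PI-negative cells as intact and active, and all PI-positive cells as damaged. Unstained cells will be listed separately.
4. We will divide the green, PI-negative count by the phase-contrast total and multiply by 100, pooling fields within each sample.
5. We will compare treated and untreated percentages within each culture, then report the mean difference and its spread across cultures.
6. We will present plate counts alongside these percentages, because an intact, active cell may still fail to divide.

The green percentage will be reported as a direct estimate of the outcome, with no ring correction or additional imaging.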